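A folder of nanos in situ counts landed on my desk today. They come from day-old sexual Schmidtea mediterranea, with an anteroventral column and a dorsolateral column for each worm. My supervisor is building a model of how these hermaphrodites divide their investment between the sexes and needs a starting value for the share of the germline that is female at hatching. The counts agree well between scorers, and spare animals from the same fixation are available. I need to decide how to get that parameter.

I should calculate the share from cells expressing both nanos and piwi-1. Around three in five anteroventral nanos-positive cells at this age lack piwi-1 and are probably somatic, whereas essentially all dorsolateral ones have it. The raw female-to-male ratio would therefore be about 2.5 times too large, and the model would inherit a false female bias. The scorers agree because the extra cells truly express nanos.

First I will label the spare worms for the two transcripts in different channels, with DAPI. Using piwi-1 by itself would bring in neoblasts. I will collect confocal stacks, keep the two regions apart and omit the eyes. After judging the channels independently, I will accept only nuclei ringed by both signals within one optical section, since a projection could merge neighbors.

Before trusting any negative call, I need to see clear piwi-1 in neoblasts at that depth and in almost every dorsolateral nanos-positive cell. Failure there would point to weak detection. Then I can record double-positive cells for each worm, with nanos-only cells in their own column.

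For the old spreadsheet, F is the anteroventral count times that region's coexpressing fraction, and M is the dorsolateral count times its own fraction. The parameter is F / (F + M). I will resample whole animals from both sets to get an interval. If the spares prove unusable, I will take fractions of 0.4 and 1.0 respectively and flag the parameter as an estimate. Support for those defaults is thin, and I cannot reuse them for later ages in the model.

I will reserve klf4l for subdividing the germ cells. Requiring it would drop nearly half the female cells and hardly any male ones, tilting the model the other way. Counting cells with either klf4l or nanos would just restore the original excess.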